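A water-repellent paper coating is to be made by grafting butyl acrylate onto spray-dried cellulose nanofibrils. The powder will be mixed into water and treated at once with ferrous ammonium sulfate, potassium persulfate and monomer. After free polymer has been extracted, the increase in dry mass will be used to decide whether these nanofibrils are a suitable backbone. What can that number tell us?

The cellulose here has been dried, and it meets water only moments before the initiator. To see why that could matter, start from the measurement:

Gain (%) = 100 × (extracted dry mass − starting dry mass)/starting dry mass.

The numerator is polymer retained by the fiber as it was prepared. A small value therefore cannot distinguish an unsuitable backbone from poor radical chemistry or poor preparation.

Preparation can dominate. With methyl acrylate and these salts, oven-dried, mercerized citrus cellulose gains some 2% unsoaked, but over 80% after a day's stirring in water. For that soaked fiber, with distilled monomer under a condenser, the usual fixes of purging air and lowering iron achieve nothing.

Whether nanofibrils and butyl acrylate respond likewise is an open question, so vary preparation alone. Take four 0.5 g portions from one batch. Stir two for 24 h at room temperature, each in 100 mL of water, and thoroughly disperse the others just before reaction. Graft and extract all four identically. A clear advantage for the soaked pair justifies the day, while equally good gains allow simple dispersion. Run this comparison before judging the nanofibrils.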